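An immunologist would naturally assume that a cell carrying CD3, a T cell marker, is a T cell. Yet I read that natural killer cells pick up CD3 by touching activated T cells in culture. Discarding everything CD3-positive therefore throws away real killer cells.

Plant biologists meet something similar with mCherry aimed at the endoplasmic reticulum. Some of this fluorescent protein remains free and passes into neighbouring root cells, which then seem to have switched on the reporter gene themselves. In both cases the marker remains detectable after parting from what it supposedly identifies.

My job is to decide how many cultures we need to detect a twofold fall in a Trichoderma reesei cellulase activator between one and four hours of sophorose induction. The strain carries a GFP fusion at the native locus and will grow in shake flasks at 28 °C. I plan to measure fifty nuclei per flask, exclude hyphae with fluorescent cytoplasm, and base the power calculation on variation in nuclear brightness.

Before calculating anything, I notice that I too would be trusting a marker with hours in which to lose its owner. Such markers go on being counted as the real thing. GFP is my CD3 or mCherry, and the intact activator is what I would wrongly credit. More flasks could just make me more confident of a false "no change".

The match fails in one useful respect. The root's stray protein gives itself away by its location, but free GFP appears to cross this fungus's nuclear pores poorly. Excluding bright cytoplasm won't protect me.

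So the activator could be degraded while its GFP keeps the nuclei steadily lit. In a pilot, I'll freeze biomass at each imaging time, extract it cold with protease inhibitors, and run about 20 µg per lane on an anti-GFP Western, keeping everything down to free GFP at 27 kDa. If the full-length share of the signal stays high, I can plan around images. If it falls, I'll calculate replicates from flask-to-flask variation in the loading-normalized full-length band.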